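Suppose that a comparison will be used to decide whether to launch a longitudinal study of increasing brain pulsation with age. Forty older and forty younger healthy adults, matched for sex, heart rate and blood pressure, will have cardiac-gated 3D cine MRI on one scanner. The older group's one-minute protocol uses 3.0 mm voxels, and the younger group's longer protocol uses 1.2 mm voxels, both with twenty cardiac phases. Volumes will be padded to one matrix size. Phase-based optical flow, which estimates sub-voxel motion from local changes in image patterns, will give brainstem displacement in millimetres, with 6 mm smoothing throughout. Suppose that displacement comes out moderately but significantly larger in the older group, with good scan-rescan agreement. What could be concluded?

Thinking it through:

What does the scanner actually deliver? It gives voxel intensities at twenty points in the heartbeat, and the algorithm converts changes in their local patterns into displacement. Reading a group difference as ageing assumes that the same motion yields the same estimate at both resolutions. Since every older adult has one protocol and every younger adult has the other, these data cannot test that assumption.

Is the resolution difference large enough to matter? Brainstem pulsation is of the order of 0.1 to 0.2 mm, so a 0.15 mm shift is a twentieth of a coarse voxel but an eighth of a fine one. The coarse voxel also holds about sixteen times the volume, mixing brainstem with adjacent pulsating cerebrospinal fluid and arteries. Blurred edges could reduce estimated motion, while fluid intensity changes could masquerade as extra motion. Filters defined in voxels would also sample different anatomical scales. I cannot be sure of the net direction, so I cannot treat the bias as conservative, and it could plausibly match a moderate group difference.

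Does the processing make the images equivalent? Padding equalises the matrix without restoring missing detail. Reporting millimetres fixes the units but leaves any estimator bias. Common 6 mm smoothing brings the apparent resolutions closer, yet cannot be relied on to undo errors in a nonlinear motion estimate.

Do the matching and repeatability help? Matching removes sex, heart rate and blood pressure as likely explanations, and equal phase counts give comparable nominal temporal sampling. But a protocol bias would recur on every rescan, and significance cannot identify its source. Nor can regression separate two perfectly aligned variables.

I am confident that this result would establish only a repeatable difference between two combinations of age and protocol. Before launching the longitudinal study, I would scan a subset of both age groups with both protocols, sized to resolve the observed difference, and proceed only if the age effect holds within the same protocol.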